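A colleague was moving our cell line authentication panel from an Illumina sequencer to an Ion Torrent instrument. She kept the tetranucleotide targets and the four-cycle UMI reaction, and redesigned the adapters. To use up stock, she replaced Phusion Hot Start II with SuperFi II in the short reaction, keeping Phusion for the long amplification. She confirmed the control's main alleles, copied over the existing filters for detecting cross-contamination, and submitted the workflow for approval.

The filters need more work before approval. Correct main alleles say little about the minor reads used to flag contamination, and PCR slippage occurs before the library reaches either instrument.

The substitution matters most here. Although these polymerases share proofreading activity and a DNA-binding domain, SuperFi II may produce around twice as much stutter when used to attach UMIs. Keeping Phusion downstream is no safeguard, as the short reaction can have the larger effect even on raw reads. Consensus leaves that ratio largely intact, since a family founded on a slipped copy agrees on the wrong length. A pure culture could then look mixed.

She should prepare known single-source DNAs with each UMI enzyme, amplify all of them with Phusion, and sequence them together on the new instrument. For each locus, she should report n−1, n+1 and other errors as separate fractions of assigned reads, with and without consensus, requiring three reads per family. The filters should come from those values. The doubling is only a provisional guide, as it is not established across panels or lots.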